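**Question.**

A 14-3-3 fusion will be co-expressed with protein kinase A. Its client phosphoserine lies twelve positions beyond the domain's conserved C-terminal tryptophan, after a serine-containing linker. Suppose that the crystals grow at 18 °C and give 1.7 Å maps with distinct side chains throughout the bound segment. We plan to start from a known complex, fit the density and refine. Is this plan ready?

**Model answer.** Tether length is the obvious worry, but ten positions suffice for normal binding, and we have twelve.

The plan does rely on an enzyme to make just one product. Catalysts can generate unplanned relatives, much as enzymatic digestion of transfer RNA leaves certain modified uridines partly in a heavier form, probably made during cleavage. Here, the kinase could apparently phosphorylate a linker serine ahead of the arginines, letting the linker bind backwards and be modelled as client.

That mistake requires a map in which the two segments look alike, as they can beyond about 3.5 Å. These maps resolve the side chains, so routine fitting reveals both the residues' identity and their direction. The plan is ready. Fit the sequence shown by the density, then refine and validate as usual.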